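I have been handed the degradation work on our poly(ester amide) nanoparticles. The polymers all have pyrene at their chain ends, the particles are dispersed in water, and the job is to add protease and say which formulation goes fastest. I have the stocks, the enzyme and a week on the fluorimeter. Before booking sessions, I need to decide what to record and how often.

I need intact baselines first. Exciting at 339 nm, I will calculate R = I(387)/I(376). My instinct says R should fall as pyrene meets water, but these particles start out water-like, near 0.61, and degradation lifts them to around 0.67–0.69. R may then sag, so one endpoint cannot tell me whether I am early or late. I will read every few minutes at first, continue until it settles, and plot R(t) − R(0) against enzyme-free controls. The formulation that peaks soonest ranks fastest, although I must not call that peak complete degradation.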